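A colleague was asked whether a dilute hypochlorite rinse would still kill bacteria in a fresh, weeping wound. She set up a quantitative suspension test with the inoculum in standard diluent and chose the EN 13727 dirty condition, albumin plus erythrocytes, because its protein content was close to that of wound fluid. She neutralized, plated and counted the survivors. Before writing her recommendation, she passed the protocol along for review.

Choosing a load by total protein is customary, but it misjudges how much chlorine the load consumes. Albumin with erythrocytes can understate killing in equally diluted acute exudate by a couple of logs, probably because the cells quench too much chlorine. Switching to low albumin alone can overstate it by several logs, since exudate's protein fragments seem to consume chlorine more readily than folded albumin.

She should repeat the test with peptides supplied through the inoculum. The bacteria go into sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. One volume is held for two minutes with one volume of 3 g/L bovine serum albumin, then receives eight volumes of rinse. This leaves 2 g/L peptone and 0.3 g/L albumin. She should neutralize at 1, 5 and 15 minutes and run both standard loads alongside.

This mixture resembles acute exudate much better, though its validation is narrow. A parallel test in pooled acute exudate would check it for her rinse.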